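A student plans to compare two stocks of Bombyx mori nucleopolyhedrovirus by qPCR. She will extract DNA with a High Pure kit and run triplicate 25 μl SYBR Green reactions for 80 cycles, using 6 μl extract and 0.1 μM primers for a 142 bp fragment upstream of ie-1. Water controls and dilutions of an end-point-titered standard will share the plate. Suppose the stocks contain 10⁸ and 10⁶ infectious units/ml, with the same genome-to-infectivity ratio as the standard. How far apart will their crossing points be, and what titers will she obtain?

A hundredfold difference in template corresponds to log₂(100), or 6.64 cycles, at perfect efficiency. I need to check whether anything would make the stocks behave differently from the standard.

The 80 cycles make me wonder about primer dimers, since SYBR Green reports any duplex. But what matters is whether they contribute before the threshold is crossed. Assuming roughly 200 μl is extracted and eluted in 50–100 μl, even the weaker stock supplies around 10⁴ infectious units' worth of DNA per reaction, and probably more genomes than that. It should cross by roughly the mid-twenties. With only 0.1 μM primers, dimers usually emerge much later, and later cycles cannot move an earlier crossing point. Late signal in the water wells would therefore be harmless, and a melt curve can confirm the product.

Would the calibration errors really cancel? Noninfectious genomes do, because the genome-to-infectivity ratio is stipulated to match. Extraction losses largely cancel if the standard goes through the same kit. Six microlitres is about a quarter of the reaction, so inhibitor carryover is conceivable, but a twofold error needs a differential delay of about one cycle. I wouldn't expect that between similar, properly washed extracts.

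I expect the 10⁸ stock to cross about 6.6 cycles before the 10⁶ stock, or about 7.2 cycles at 90% efficiency. The standard curve accounts for that shared efficiency, so she should obtain approximately 10⁸ and 10⁶ infectious units/ml, with absolute accuracy limited by the standard's end-point titration.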